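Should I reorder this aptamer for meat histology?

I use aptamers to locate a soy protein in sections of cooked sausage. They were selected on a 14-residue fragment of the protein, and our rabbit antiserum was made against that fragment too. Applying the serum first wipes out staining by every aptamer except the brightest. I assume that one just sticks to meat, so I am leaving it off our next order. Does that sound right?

Test it before deciding. Even a polyclonal serum can cover just half of a fragment that long, leaving your aptamer its own site. Put the antibodies on protein A beads, load half with peptide, wash, and offer aptamer to both halves. After washing, compare bound copies by real-time PCR. A high with-peptide to without-peptide ratio, while a blocked aptamer stays near background, points to separate epitopes. Also stain with aptamer premixed with a 50-fold molar excess of the soy protein. If that signal fades and an unrelated aptamer's does not, reorder it, and check soy-free sausage for additional targets.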